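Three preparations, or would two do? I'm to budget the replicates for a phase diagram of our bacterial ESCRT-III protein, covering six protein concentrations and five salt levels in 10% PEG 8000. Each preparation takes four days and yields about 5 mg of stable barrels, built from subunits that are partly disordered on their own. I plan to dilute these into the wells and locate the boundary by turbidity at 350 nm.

Before counting repeats, I should ask what each well would contain. Every one starts from a large, ready-made complex. Packing into a complex can order the very regions that let free chains condense, and this is probably why crowding can aggregate a complex whose subunits would form droplets.

My boundary would then mark where barrels clump. Clumps scatter light too, so three preparations could agree nicely on the wrong diagram, and the real droplet region would go unmapped.

I'll commit just one preparation to a pilot. With light scattering and circular dichroism, I'll confirm the lowest urea concentration that separates the subunits and leaves their cores intact, expecting about 3 M. The protein goes into 4 M urea first. An equal volume carrying the PEG, the salt and 2 M urea follows, so that 3 M remains. I'll classify the wells by microscopy, with untreated barrels alongside.

I'll also test an assembly-defective mutant without urea. If it forms droplets, that supports disassembly as the explanation, and the mutant is the better material for the diagram, since a boundary measured in urea probably understates condensation. In that case I'll schedule three independent preparations of the mutant for the full grid.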